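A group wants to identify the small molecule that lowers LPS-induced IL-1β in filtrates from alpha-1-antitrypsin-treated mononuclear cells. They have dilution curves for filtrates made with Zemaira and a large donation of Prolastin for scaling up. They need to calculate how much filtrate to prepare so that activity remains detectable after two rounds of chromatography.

Filtrate activity tracks the starting protein's free Cys232 thiol, which is plentiful after Zemaira's reducing purification and scarce in Prolastin. The preference for oxidized protein in ATP assays does not carry over.

Recovered activity equals volume × activity per milliliter × recovery, so:

Required volume = activity needed / (activity per milliliter × recovery).

With Prolastin, expect a denominator near zero, making scale-up futile. First measure each buffer-exchanged lot's thiols fluorimetrically, subtract the blank, and divide by protein molarity. Choose thiol-rich material and, since the association rests on few donors, confirm its activity before calculating volume.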